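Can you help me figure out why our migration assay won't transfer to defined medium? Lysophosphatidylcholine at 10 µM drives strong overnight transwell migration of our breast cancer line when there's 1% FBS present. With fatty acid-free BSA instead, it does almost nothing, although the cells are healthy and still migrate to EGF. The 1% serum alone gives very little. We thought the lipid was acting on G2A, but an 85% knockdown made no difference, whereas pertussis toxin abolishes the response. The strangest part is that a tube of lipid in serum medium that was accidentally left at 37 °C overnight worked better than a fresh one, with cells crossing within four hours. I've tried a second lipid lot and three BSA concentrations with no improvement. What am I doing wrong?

You've probably removed autotaxin, the serum enzyme that converts lysophosphatidylcholine (LPC) to lysophosphatidic acid (LPA). LPA drives migration through Gi-coupled receptors, explaining the pertussis toxin sensitivity and G2A independence. Your overnight tube had time to accumulate it.

Put 18:1 LPA in the lower chamber at 10 nM, 100 nM and 1 µM in 0.1% fatty acid-free BSA, and read at four to six hours. Prepare it fresh with BSA, since it sticks to plastic. If you need LPC as the input, add recombinant autotaxin, titrating from about 1 nM.

To confirm, repeat the overnight serum incubation with 1 µM PF-8380, an autotaxin inhibitor. It should block activity when added before incubation, but much less when added afterward. The LPA1/3 antagonist Ki16425 at 10 µM should block either way. If it doesn't, check LPA2.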